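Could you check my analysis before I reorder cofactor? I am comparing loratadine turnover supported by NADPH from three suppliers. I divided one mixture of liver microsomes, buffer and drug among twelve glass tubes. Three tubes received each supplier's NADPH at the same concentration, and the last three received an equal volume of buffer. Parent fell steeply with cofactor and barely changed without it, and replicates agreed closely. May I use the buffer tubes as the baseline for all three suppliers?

Parent disappears through both metabolism and background loss. For hydrophobic drugs, that background can differ by tens of percentage points between microsome preparations, even in glass at equal protein, so a borrowed control can account for all the apparent turnover. Your tubes all came from one mixture, however, and the buffer tubes are that preparation's own control.

Go ahead as planned. For each supplier, calculate 100 × (mean parent in buffer tubes − mean parent with NADPH) / starting parent, then compare the three values alongside their replicate scatter.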